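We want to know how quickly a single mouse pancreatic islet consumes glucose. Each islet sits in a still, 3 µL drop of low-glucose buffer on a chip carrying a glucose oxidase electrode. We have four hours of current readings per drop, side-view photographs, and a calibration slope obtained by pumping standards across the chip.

Start from what generates the current. The enzyme converts glucose and releases hydrogen peroxide, which the electrode detects. In still liquid, peroxide can linger, so dividing current by the slope can overstate glucose and hide consumption.

Some chips barely show this. Direct conversion is reasonable if an enzyme-free electrode stays near baseline and islet-free drops read correctly after allowing for evaporation.

Otherwise, track two amounts. Enzyme and islet both remove glucose, so dg/dt = −kg, with k = kE + kS. Peroxide is produced and cleared, so dp/dt = kE·g − kP·p. Background-subtracted current follows p/V, making y = I·V/V0 proportional to p. Substituting g = g0·exp(−kt) and integrating gives:

y = a·exp(−kP·t) + c·exp(−kt).

Glucose depletion therefore appears in an exponent. Measure kP by stopping flow on peroxide alone, then fit k. For a thin coating collecting half its peroxide, kE ≈ S/(F·V0), using slope S, Faraday's constant F, and initial volume V0. Islet uptake is (k − kE)·g0·exp(−kt).

This assumes good mixing and first-order uptake. Validation is limited, so assay glucose in harvested drops.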